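Cysteine replacement is meant to reveal what one side chain contributes to a protein. In the kinase AMPK made in E. coli, replacing an activation-loop cysteine also removes a self-added phosphate that stabilises a drug pocket, possibly because cysteine oxidation drives that phosphorylation. A working enzyme can then seem deaf to drugs.

Modellers shuffle a trained neural network's connections to learn how much its wiring matters. Shuffling can also leave some neurons short of inhibition, probably destabilising activity, so the collapse overstates the value of wiring. The mechanisms differ, but each intervention takes away something besides its target, and the comparison cannot separate the losses.

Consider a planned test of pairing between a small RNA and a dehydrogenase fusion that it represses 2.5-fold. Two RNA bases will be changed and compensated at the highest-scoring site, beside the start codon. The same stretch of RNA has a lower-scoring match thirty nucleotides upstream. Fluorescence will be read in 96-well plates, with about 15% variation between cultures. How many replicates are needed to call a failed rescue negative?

No number will suffice with these constructs. The RNA mutation, like the replacement or the shuffle, may have a second casualty, which here is the upstream duplex. If repression needs both duplexes, rescue will fail in every replicate, and added precision will only strengthen a false verdict against pairing. Whether this target needs both must be tested.

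The same RNA bases can pair with two sites, so allocate wells to compensating each before adding replicates. Scan the leader and early coding region for any further matches, including wobble pairs. For two sites, use four reporters: original, first site, second site and both. Cross them with empty vector, wild-type RNA and mutant RNA, giving twelve strains, and start with perhaps four independent cultures each. Divide each reporter's empty-vector activity by its activity with RNA. Lingering wild-type repression of a single mutant does not eliminate that site. Only if combined compensation also fails should you turn to misfolding, a wrong prediction or indirect regulation.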